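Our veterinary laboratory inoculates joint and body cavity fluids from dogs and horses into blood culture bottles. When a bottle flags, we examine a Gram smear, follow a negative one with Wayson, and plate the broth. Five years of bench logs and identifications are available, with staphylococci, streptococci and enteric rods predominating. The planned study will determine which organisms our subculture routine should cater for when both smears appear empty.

Choosing plates from the overall isolate ranking could neglect the very organisms that microscopy overlooks. A scarce group that often escapes both stains can outnumber a common group that rarely does. In adult human blood cultures, yeasts, largely Candida albicans, can make up around half of double misses. That figure is tentative and may not apply to animal fluids, so we will measure our own.

1. We will link first readings to identifications, discarding quality control entries and ignoring later Gram amendments.
2. Within each organism group, separating C. albicans from other yeasts, we will count Gram detections (G), Wayson-only detections (W) and double misses (M).
3. We will calculate W/(W+M) to show what the second stain recovers, and M/(G+W+M) to show how often the group escapes entirely.
4. We will rank groups by M/ΣM to guide plating. Forecasts for each host will use prevalence times escape rate, rescaled to total one.
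5. We will reconcile rescued, missed and no-growth bottles against all negative first smears, and extend collection if confidence intervals leave the ranking unresolved.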